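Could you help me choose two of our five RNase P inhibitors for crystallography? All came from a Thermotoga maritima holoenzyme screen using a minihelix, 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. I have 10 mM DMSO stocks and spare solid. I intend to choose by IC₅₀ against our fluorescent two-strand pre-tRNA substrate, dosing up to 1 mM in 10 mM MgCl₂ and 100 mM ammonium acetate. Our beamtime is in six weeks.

Settle the solvent before comparing compounds. Your top dose brings in 10% DMSO, which will probably slow the new assay badly and could make it unusable. An enzyme that handles 30% with a minihelix in high magnesium and salt may handle only about 2% with a pre-tRNA substrate in your leaner buffer. Those limits rest on only a few bacterial assays, so find your own.

1. Using the exact follow-up substrate and buffer, measure initial rates at 0, 0.5, 1, 2, 5 and 10% DMSO. Divide each by the rate without solvent, and accept ratios near one. If 10% passes, keep your stocks.
2. Calculate the solvent percentage required as 100 × top dose / stock concentration. At a 2% ceiling, your stocks reach only 200 µM, and reaching 1 mM takes a 50 mM stock.
3. If you cannot concentrate them enough, dissolve the spare solid in PEG 200. About 10% final can work, but confirm that the compounds stay dissolved and repeat step 1 with PEG.
4. Pick time points within the linear phase in the chosen solvent. Put solvent-free wells on each plate, since setting vehicle wells to 100% makes even a badly slowed reaction look normal.
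5. Verify cleavage and inhibition on a denaturing gel to exclude fluorescence artifacts.
6. Judge potency afresh, as IC₅₀ values can move severalfold or more in either direction between assays. Favor the two compounds with good evidence of direct binding and dose-dependent substrate displacement, and check that they do not simply bind the substrate RNA.
7. Try the soaking solution on spare crystals. Even 5% DMSO can damage RNase P protein crystals, and a ligand stock in 50% PEG 400 may be gentler.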